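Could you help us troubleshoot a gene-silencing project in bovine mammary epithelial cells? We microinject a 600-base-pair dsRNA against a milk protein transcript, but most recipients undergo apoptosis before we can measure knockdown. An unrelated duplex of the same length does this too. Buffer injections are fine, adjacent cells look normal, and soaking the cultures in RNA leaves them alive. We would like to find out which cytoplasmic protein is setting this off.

Include endosomal sensing in your search. Surviving a soak does not mean that cells ignored the RNA. In HeLa, TLR3-type signalling becomes lethal once PKR blocks translation and the caspase 8 inhibitor cFLIP runs down, and this contributes even after injection. Your cells may have different TLR3 and cFLIP levels, so check it directly.

1. Start by deleting PKR and TRIF, singly and together, with unedited and MAVS-deficient cells for comparison. Record individual deaths from 3 to 24 hours after injection. Even delayed death without TRIF argues against a PKR-only explanation.

2. Inhibit endosomal acidification before injecting, starting with six hours of 20 µM chloroquine and, in other dishes, 20 mM ammonium chloride. Stain G3BP1 and TIAR to verify that PKR still induces granules.

3. Repeat the soak using 5 µg/ml poly I:C, with and without cFLIP knockdown, and include knockdown alone. Extra death in the combination reveals a signal that your original control concealed.

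4. Blot cFLIP and cleaved caspase 8 in those cultures.

For the silencing itself, siRNAs are usually much better tolerated.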